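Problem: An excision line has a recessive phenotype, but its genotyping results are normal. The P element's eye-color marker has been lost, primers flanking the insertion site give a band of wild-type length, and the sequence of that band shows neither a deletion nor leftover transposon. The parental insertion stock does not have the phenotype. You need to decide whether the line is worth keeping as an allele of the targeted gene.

Possible cause: Excision breaks the chromosome, and the repaired copy can look perfect at the break while carrying a very small indel 1–2 kb away, beyond your primers. How often this happens has not been established.

Remedy: Keep the line. Using homozygous DNA, amplify the entire gene, its promoter and at least 2 kb per flank in overlapping pieces. Sequence even the normal-sized pieces, compare them with the parental stock, and confirm new changes by independent PCR. Before attributing the phenotype to a background mutation, also check that the line complements a deficiency covering the locus.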